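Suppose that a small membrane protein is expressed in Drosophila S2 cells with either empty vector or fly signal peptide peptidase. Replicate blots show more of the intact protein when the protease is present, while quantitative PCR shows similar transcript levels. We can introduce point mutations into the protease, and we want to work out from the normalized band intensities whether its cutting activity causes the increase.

The natural first move is to mutate a catalytic aspartate. To see what that measures, write steady-state abundance as synthesis divided by the degradation rate constant. The protease could slow degradation by cutting another protein or by binding the target protectively. In a simple additive approximation, wild type gives V + C + B, where V is the vector level and C and B are the gains from cutting and binding.

If binding also needs the aspartates, mutating either gives V. The difference from wild type is then C + B, even when C is zero.

Separating the terms requires an inactive mutant that retains both aspartates. Choose a PAL-motif variant with normal expression and localization and no cleavage of a known substrate. If it binds normally, it gives V + B, so R = (mutant − vector)/(wild type − vector) = B/(C + B).

Estimate R with its uncertainty across replicates. A value near one makes cutting unnecessary. A value near zero favors proteolysis only if binding survives. That assumption has support from just one protein pair, so check every mutant by co-immunoprecipitation, corrected for target recovered.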